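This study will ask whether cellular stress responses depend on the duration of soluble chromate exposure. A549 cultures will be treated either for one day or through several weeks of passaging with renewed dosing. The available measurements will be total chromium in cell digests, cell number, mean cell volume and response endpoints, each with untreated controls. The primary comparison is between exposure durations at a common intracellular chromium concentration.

The target concentration will come from direct measurement of chronic cultures. We will not extrapolate it from day one, because passaged A549 cells can stabilise near one third of that value despite replenished chromate and depressed growth. A model balancing uptake against division could overstate the target five- to sevenfold.

Burden will be defined as digest chromium divided by total cell volume, less untreated background. Weekly readings during a two-week pilot will establish whether it has plateaued. Density at harvest, medium volume and the delay after dosing will remain fixed.

The provisional acute dose will equal the test dose × (chronic burden / acute test burden). We anticipate roughly a third of the chronic dose, although that figure is not well replicated. The final dose will therefore be interpolated from five concentrations bracketing the estimate, all harvested at the chronic density.

Responses will be interpreted as burden-matched only if sister cultures agree at the last harvest. Additional samples taken a day after feeding and immediately before refeeding will assess fluctuation, and spent medium will be assayed for depletion.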